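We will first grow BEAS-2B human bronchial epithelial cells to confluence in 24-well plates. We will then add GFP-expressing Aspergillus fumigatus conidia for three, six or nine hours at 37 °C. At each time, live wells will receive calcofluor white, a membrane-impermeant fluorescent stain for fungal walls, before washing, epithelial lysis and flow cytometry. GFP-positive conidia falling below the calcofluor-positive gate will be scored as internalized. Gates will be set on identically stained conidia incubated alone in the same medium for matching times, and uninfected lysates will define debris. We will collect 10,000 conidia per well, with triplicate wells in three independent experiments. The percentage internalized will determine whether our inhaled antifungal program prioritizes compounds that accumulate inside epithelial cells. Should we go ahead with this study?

The cytometer will record green particles with little calcofluor signal. Calling them internalized requires that every conidium outside a cell would have stained as brightly as the controls. What else could make one dim, or distort the count?

Debris seems unlikely to matter, since events must carry fungal GFP and uninfected lysates define the background. Could dye reach internal conidia after lysis? Washing first removes most free stain, so that should be minor. Sampling error is negligible too, at no more than half a percentage point for 10,000 events.

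Are conidia incubated alone really equivalent to extracellular conidia on a monolayer? Calcofluor binds wall polysaccharides. Resting conidia are coated in rodlet protein and melanin and stain weakly, then brighten considerably as they swell and germinate over these same hours. Matching time and medium therefore works only if development proceeds equally in both wells. But bronchial epithelial cells can restrain the germination of conidia that remain outside them. The controls would then brighten and pull the gate upward, while delayed surface conidia stayed below it. Conidia wedged between or beneath confluent cells might also receive less dye, adding error in the same direction.

Would that be enough to change the decision? Suppose true uptake were 3 percent and a quarter of the external conidia stayed dim. The assay would report about 27 percent. The gap could widen with time, mimicking progressive uptake, and all three experiments would reproduce it. The program could then favour intracellular accumulation when nearly all the fungus was outside.

I would not go ahead with this as the deciding measurement yet. I think overestimated uptake is a serious risk, although I cannot predict its size. I would first run matched wells at the three times by confocal microscopy, using calcofluor and an epithelial membrane marker to count how many dim conidia are actually enclosed by cells. The flow percentages should guide compound selection only if the two methods agree.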